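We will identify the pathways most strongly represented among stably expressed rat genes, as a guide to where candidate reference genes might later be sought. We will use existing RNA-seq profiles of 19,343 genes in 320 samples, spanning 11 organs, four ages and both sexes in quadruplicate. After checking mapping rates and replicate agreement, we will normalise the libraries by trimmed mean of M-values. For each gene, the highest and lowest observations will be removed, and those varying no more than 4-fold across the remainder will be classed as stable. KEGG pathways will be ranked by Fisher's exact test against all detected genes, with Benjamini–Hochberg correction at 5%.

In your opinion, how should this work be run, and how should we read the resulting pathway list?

Run the study as planned, and read the list as a guide to the cellular functions richest in stable genes. I would expect basic RNA and protein handling to lead, with pathways such as the spliceosome, the proteasome and ubiquitin-mediated proteolysis near the top.

The 4-fold limit and the trimming rule are arbitrary, so could they be producing the ranking? For that to happen, genes just inside the limit would have to belong to quite different pathways from those just outside it. That is unlikely, because shared cellular machinery is needed in every organ, whereas specialised genes often differ by tens to thousands of times. Moving the limit moderately would change the number of stable genes and shuffle neighbouring ranks, but the same broad functions should lead. Trimming removes only two of 320 values. It forgives a stray library, but cannot hide an organ difference represented by roughly 30 samples, or even one group of four replicates.

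The rest of the design suits the question. TMM adjusts for differences in library composition, detected genes are the appropriate background, and the correction accounts for testing many pathways. Report each pathway's stable gene count and fold enrichment beside its adjusted p-value, since larger pathways reach significance more easily. The least variable, well-expressed members of the leading pathways will then be sensible candidates for the later reference gene search.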